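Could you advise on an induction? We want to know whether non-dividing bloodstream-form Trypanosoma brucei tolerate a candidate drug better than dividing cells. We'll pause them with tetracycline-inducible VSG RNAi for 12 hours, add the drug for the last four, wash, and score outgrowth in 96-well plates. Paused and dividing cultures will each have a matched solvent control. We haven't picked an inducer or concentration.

Solvent toxicity would be most people's first question, and your controls answer it. Mine concerns scoring survival by an activity that you have deliberately blocked. Such a readout needs the block to lift, and a blocker given in excess may persist through washing, making survivors look dead.

Here, carried-over inducer could prolong VSG knockdown and suppress outgrowth in both paused groups. Normalising wouldn't rescue you if too few wells grew to compare, and you could miss real tolerance. That risk is unproven, but your margin is small, since even with gentle induction only a few per cent may recover.

Use doxycycline at the least concentration that gives a complete pause. About 300 pg/ml does this while allowing regrowth after washout, despite its tight binding. Tetracycline needs nearer 2 ng/ml and is reported to be less repeatable. The evidence covers only one line, so bracket the dose in yours with 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml in tetracycline-free serum. Pick the lowest that reliably matches 1 µg/ml tetracycline, wash in 20 ml of medium, and confirm outgrowth without drug before starting the comparison.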